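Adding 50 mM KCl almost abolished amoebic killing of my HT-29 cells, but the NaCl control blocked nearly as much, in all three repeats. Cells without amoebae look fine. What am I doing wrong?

Probably nothing. NaCl isn't inert here, and at 50 mM both salts can protect almost fully, hiding potassium's greater potency. Why sodium protects is unsettled. It may affect potassium channels, or the extra 100 mOsm/kg may act on either organism.

Titrate KCl, NaCl and choline chloride in twofold steps from about 1.5 to 50 mM, added just before the amoebae. Include K2SO4 at half the molarity to match potassium without chloride. Run your usual medium alone and 100 mM added sorbitol too, giving every condition its own amoeba-free and detergent wells. If sorbitol protects, osmolality contributes. Avoid lactose or galactose as osmotic controls with Entamoeba, since they block its adherence lectin.

Read lysis at about an hour, subtract spontaneous release, set killing without added salt to 100% and fit IC50s with confidence intervals. Similar IC50s for both potassium salts, reliably below the controls, support selectivity. Do follow-ups where the curves separate most, probably around 10 to 15 mM.

Look at the amoebae after 15 to 30 minutes, then gently wash spare wells and count those attached. Rounding or poor attachment would point to an effect on the parasite. The detergent wells will reveal the less likely problem of salt interfering with your readout.

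If the curves overlap, replace sodium instead of adding salt. Make a buffer containing 135 mM NaCl, 5 mM KCl, 1.8 mM CaCl2, 1 mM MgCl2, 5 mM glucose and 10 mM HEPES, with your usual pH and supplements. For high potassium, use 85 mM NaCl and 55 mM KCl. Make a third with 50 mM of the NaCl replaced by NMDG chloride to control for lower sodium. Match them within about 10 mOsm/kg, and check that the amoebae kill normally in the base buffer.

If isotonic potassium protects, NMDG doesn't and the amoebae behave normally, you have good evidence for a potassium effect. If neither protects, try 90 and 130 mM potassium with matching controls before dropping the idea. Any medium change reaches both organisms, so placing the effect in the host will ultimately take a channel knockdown in the HT-29 cells.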